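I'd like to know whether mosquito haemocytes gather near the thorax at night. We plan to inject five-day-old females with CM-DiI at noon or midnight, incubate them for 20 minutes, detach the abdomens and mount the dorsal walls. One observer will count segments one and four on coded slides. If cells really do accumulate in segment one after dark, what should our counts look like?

Observer bias is the usual worry in a day and night comparison, but your coded slides take care of that.

I'd look instead at where the cut falls, which is right beside something you want to count. A label can be selective in a whole animal and lose that selectivity once neighbouring tissue is torn. The damaged tissue lights up, and small objects disappear against it.

Detaching the abdomen disrupts flight muscle, and the broken fibres take up CM-DiI. Segment four is well clear of them, but segment one will read too low at both hours. Cells arriving at night could settle in just the area you can't see, so a real accumulation might look weak or absent, and you could wrongly decide that nothing moves.

Count through the dorsal cuticle of the intact mosquito, which reveals more first-segment haemocytes than dissection does. Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS, away from the counting region, and incubate for 20 minutes at 27°C. Chill each female and restrain her dorsal side up, with the wings aside and no pressure on the thorax. Count both segments promptly within fixed boundaries, using the same preparation at noon and midnight. If you need mounts for anatomy, make them only after the counts are recorded.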